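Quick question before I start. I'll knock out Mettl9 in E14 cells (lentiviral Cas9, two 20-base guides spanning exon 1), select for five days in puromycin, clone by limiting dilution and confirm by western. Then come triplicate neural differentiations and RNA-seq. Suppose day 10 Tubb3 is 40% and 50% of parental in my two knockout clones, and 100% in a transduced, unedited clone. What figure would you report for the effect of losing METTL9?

Let's follow a cell through this. It takes up virus, expresses Cas9, survives five days of puromycin and then grows up alone. Could it still be differentiating poorly because of that treatment? By neural induction, it has had weeks and many divisions to recover. Our unedited clone also went through transduction and cloning and reaches 100%, so the handling is unlikely to explain a halving.

Next, we could have picked cells with inherited quirks or off-target cuts, especially as integrated Cas9 stays active. But a chance defect would have to appear at similar strength in both knockouts while sparing the control. A shared off-target edit remains possible because the guides are shared, and rescue would test that, but METTL9 loss is the likelier cause. With the protein gone for weeks before induction, our cells are still in the state we want on day 10.

So we average 40% and 50% and report that Tubb3 falls to about 45% of parental, a reduction of roughly 55%, or a log2 fold change near −1.15. We show both clone values and the control, counting two independent knockout clones. That figure describes the whole day 10 culture, and could reflect fewer neurons, later differentiation or less Tubb3 per cell.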